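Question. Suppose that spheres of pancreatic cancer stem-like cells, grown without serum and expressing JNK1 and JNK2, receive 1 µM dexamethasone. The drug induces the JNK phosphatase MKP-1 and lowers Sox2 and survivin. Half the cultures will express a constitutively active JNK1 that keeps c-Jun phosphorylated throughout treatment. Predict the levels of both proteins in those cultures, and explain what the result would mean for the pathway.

Model answer. It might be feared that MKP-1 will simply silence the construct too, but sustained c-Jun phosphorylation shows that kinase activity survives.

The rescue is, however, narrower than the inhibition. Whenever a treatment shuts down several relatives, replacing one can be counted on to recover only the work that this one normally does. If the relatives have divided their tasks, some readouts recover while others stay down, even though all lie downstream of the family.

Here MKP-1 acts on both isoforms, and nothing replaces JNK2. Which protein follows which isoform cannot be deduced from the design. Limited evidence in these cells ties Sox2 mainly to JNK1 and survivin mainly to JNK2, so expect Sox2 to be preserved and survivin still to fall, probably for want of JNK2 activity. Anyone using Sox2 as the positive control would be tempted to remove survivin from the JNK pathway, although that control vouches only for JNK1's outputs.

Such a partial rescue should first be read as a possible division of labor, and tested before another pathway is invoked. Deplete each isoform on its own, checking that its partner is spared. Sox2 should follow JNK1 and survivin should follow JNK2. Two different pan-JNK inhibitors should each lower survivin in the absence of steroid, and MKP-1 knockdown should weaken the steroid's effect, though this alone is inconclusive because MKP-1 also inactivates ERK and p38. If the tests agree, state that dexamethasone most likely lowers survivin through JNK2, and check that assignment by expressing active JNK2 during treatment.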